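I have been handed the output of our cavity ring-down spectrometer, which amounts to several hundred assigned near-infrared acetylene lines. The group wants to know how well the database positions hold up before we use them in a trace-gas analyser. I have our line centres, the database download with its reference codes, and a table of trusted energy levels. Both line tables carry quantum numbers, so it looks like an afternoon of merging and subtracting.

A merge on quantum numbers is only as good as the labels. Even a standard database can carry wrong P/Q/R letters on many lines whose positions, intensities and lower states are sound. A wrong letter gives a wrong upper J. Neighbouring levels lie about 2BJ apart, and acetylene's rotational constant B is near 1.2 cm⁻¹, so at J = 10 I could blame a good position for an error of over 20 cm⁻¹. I will work in this order.

1. I will trace the parent list through the reference codes, note which positions are empirical and which are calculated, and set aside incomplete assignments.

2. I will put intensities on the same temperature and abundance conventions, then pair database and parent lines by exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two. Branch, upper J and upper parity must stay out of this match. Varying the tolerances will show whether the pairs are unique and stable.

3. I will count the lines that agree, differ in upper label or remain unmatched.

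4. For each disagreement, I will test which allowed trusted level, with J′ = J″ − 1, J″ or J″ + 1, equals the lower energy plus the wavenumber. This also works if I cannot get the parent list. After reading some raw records to rule out my parser, I will correct branch and parity, keeping the originals.

5. Only then will I merge with our measurements, using no wavenumber window, which would hide real discrepancies. Relabellings, position differences and unmatched lines get separate reports.

6. I will plot absolute residuals on a logarithmic axis against wavenumber, before and after, marking strong and weak lines. Label errors should vanish from both. Calculated positions may still deviate, and they stay out of empirical averages.

The evidence for this fault is narrow, and acetylene may be unaffected. If step 3 finds negligible mislabelling, the plain merge will do.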